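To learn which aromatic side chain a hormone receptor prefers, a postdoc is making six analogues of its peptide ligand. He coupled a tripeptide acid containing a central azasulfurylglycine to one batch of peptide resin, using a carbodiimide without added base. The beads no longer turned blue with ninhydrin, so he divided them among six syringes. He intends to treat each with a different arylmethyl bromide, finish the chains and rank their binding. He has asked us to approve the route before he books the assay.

Rebuild the shared intermediate with Fmoc on the sulfonyl-bound hydrazide nitrogen, unless LC-MS shows that the present batch is intact. Activated with hydrogen at that position, the fragment can transfer just its N-terminal residue, even without base. Perhaps four chains in five could lack the intended alkylation site while passing the ninhydrin test, so his six samples could be largely the same shortened peptide.

Use this route, at room temperature except where specified.

1. Make the tripeptide tert-butyl ester with N-terminal Alloc, which withstands both piperidine and alkylation.
2. Install the crucial Fmoc group with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane. Allow 1 hour at 0 °C and 18 hours at room temperature, then purify by chromatography.
3. Remove the ester in 1:1 TFA/dichloromethane over 1.5 hours.
4. Shake fresh peptide resin with 1.25 equivalents each of acid, DIC and HOBt in DMF for 18 hours. Cap with acetic anhydride while Fmoc is still present.
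5. Deprotect with 20% piperidine in DMF, twice for 30 minutes.
6. Check a cleaved sample by LC-MS before splitting the batch. Deletion lowers the expected mass by 94 Da plus the fragment's C-terminal residue mass.
7. Give each portion 3 equivalents each of its bromide and 40% aqueous tetraethylammonium hydroxide in DMF for 18 hours. Expect half to three quarters to be monoalkylated. Compare unalkylated and dialkylated LC-MS peaks before repeating.
8. Remove Alloc using 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid in 3:2 dichloromethane/DMF, twice for 2 hours.
9. Wash with 0.5% sodium diethyldithiocarbamate, which matters for elongation, then finish and purify the analogues.

Experience with this breakdown is limited to one peptide family, so a test cleavage of his existing resin is the way to learn its extent here.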